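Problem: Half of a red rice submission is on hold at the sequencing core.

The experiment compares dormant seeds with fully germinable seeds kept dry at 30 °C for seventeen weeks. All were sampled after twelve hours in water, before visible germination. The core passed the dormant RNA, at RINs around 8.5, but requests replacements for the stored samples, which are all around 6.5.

Ask the core to accept values near 6 and use one tolerant library method for both groups. Warm afterripening can lower RIN by roughly two units even in seeds that all germinate, and early imbibition does not reverse this, so replacements will probably score the same. The gap may vary with genotype and storage, so confirm yours by extracting both groups together. Look for a technical fault if dormant controls decline too, replicates vary widely or scores are far below 6. Avoid simply correcting expression for RIN, which could remove genuine dormancy differences.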